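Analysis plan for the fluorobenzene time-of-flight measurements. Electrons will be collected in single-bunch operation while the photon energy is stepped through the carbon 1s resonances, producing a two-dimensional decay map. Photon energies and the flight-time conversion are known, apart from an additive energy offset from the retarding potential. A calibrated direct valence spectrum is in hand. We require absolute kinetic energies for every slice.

We will anchor the map to the participator band with the steadiest envelope, identified by superimposing each slice on the direct spectrum at matched resolution. The first band's origin gets no automatic preference: motion in the core-excited state can bury it among vibrationally excited peaks, and choosing one would overestimate kinetic energies.

Each slice will be shifted by Δ = (hν − BE_ref) − KE_ref, using the stable peak's direct binding energy and measured kinetic energy. As support for this approach is only qualitative, we will check that Δ does not track absorption.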